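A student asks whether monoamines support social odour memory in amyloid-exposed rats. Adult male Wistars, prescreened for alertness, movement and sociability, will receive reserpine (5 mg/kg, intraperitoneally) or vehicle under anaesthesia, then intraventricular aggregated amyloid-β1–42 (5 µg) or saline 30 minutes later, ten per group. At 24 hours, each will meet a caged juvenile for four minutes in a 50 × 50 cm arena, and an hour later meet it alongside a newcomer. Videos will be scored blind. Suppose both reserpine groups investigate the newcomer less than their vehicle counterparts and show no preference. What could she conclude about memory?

She could conclude very little about memory, because the reserpine-treated rats would probably be unable to perform the test properly.

Reserpine irreversibly blocks vesicular monoamine storage, and 5 mg/kg is a large dose. At 24 hours, dopamine, noradrenaline and serotonin remain severely depleted, producing marked akinesia, rigidity and low motivation. A rat that barely crosses the arena will investigate the newcomer less and show no preference, whatever it remembers. It may also have sniffed the first juvenile too little to learn its odour. Prescreening cannot exclude this because it preceded the drug, and the vehicle groups don't share the impairment. A preference ratio won't help if both investigation times are near zero.

She should score distance travelled and total investigation in both sessions, expecting both to be sharply reduced. To test memory, she needs a lower dose or targeted depletion that leaves movement and first-session investigation comparable to controls, along with a check of odour detection. Loss of newcomer preference under those conditions would support a role for monoamines in social memory.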